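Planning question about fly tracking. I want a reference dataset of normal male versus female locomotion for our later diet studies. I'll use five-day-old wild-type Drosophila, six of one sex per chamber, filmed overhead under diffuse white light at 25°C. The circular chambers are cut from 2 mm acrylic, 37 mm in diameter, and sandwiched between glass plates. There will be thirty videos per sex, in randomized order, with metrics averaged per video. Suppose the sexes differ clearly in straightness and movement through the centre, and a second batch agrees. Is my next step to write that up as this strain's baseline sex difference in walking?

Randomized order protects against drift and time of day, and averaging per video correctly treats the chamber as the replicate. Diffuse lighting makes a directional visual bias unlikely. A clear difference that repeats in a second batch would therefore probably be real. What remains is whether it describes walking itself, since both batches would share any effect of the setup.

The chamber is only about fifteen body lengths across, with a vertical edge that flies tend to follow. Straightness then depends heavily on time spent tracing that curved wall, and centre crossings depend on how often flies leave it, so the two metrics may reflect one behaviour. The 2 mm gap permits walking, but it gives the larger females less clearance than males. Any resulting difference in ceiling contact, or in the ease of moving between floor, wall and lid, could look like a sex difference in path shape.

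Grouping adds to this. Six flies in about eleven square centimetres will meet often, particularly along the edge. Males may chase, court or lunge at each other, while females interact differently. Because each chamber holds one sex, the sex of the walker cannot be separated from that of its companions, and more videos would not resolve this.

There is thus a substantial risk that the difference depends on confinement and company, although the design cannot show which matters more. The next step should be one small validation experiment before the write-up, comparing the sexes both singly and in groups of six, in the present chamber and in a wider one with about 3.5 mm of headroom and sloped edges. If the difference persists throughout, calling it the strain's baseline is reasonable. Otherwise, it should be reported as specific to this assay, a distinction that matters because diet can change both body size and social behaviour.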